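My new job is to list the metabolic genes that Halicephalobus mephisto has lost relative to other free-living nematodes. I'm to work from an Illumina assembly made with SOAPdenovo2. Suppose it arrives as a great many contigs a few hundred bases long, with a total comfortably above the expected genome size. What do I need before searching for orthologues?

All those tiny contigs make the generous total suspect. Shattered assemblies of this worm grow by about half yet lose real sequence, so I could mistake assembly gaps for evolutionary losses. I'll compare total length at 200 bp and 1 kb cutoffs, then check SNPs per base from BWA-MEM and BCFtools against GenomeScope's heterozygosity for the raw reads. Filtering would only create more false absences. If the total tumbles and SNPs are too scarce, I'll reassemble with Platanus at several k-mer steps and search a version that clears both checks.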